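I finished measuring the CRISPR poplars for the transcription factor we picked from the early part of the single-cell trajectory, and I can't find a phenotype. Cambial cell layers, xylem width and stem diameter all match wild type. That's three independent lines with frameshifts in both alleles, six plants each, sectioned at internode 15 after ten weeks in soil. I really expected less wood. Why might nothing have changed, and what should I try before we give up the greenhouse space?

Redundancy is likeliest, because poplar retains many duplicate genes with overlapping functions. The effect could also be in cell properties you haven't measured, or appear only with age or stress. Less likely, the alleles retain function through exon skipping or a downstream start. Early expression may also simply mark a stage without controlling it.

I would work in this order:

1. Look for close paralogs in your single-cell data. Expression in the same cells, especially with upregulation in the mutants, justifies a double knockout.

2. If you used debarked stems and rooted the trajectory on WOX4, PXY or PIN1, your early cells could be differentiating rays, which can also express these genes. This may not hold in your data, so check for photosynthesis genes and compare with microdissected ray, vessel and fiber transcriptomes. If rays match, measure ray number, size and starch in tangential sections.

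3. Sequence mutant cDNA to confirm that the essential domain is disrupted. If it survives, delete it with two guides.

4. Reuse your sections to measure vessel size, vessel density and wall thickness. Also section internodes 3 to 10, since a delayed start to secondary growth could disappear by internode 15.

5. Tilt spare plants and controls for two to three weeks, because tension wood formation challenges the cambium.

6. Freeze cambial scrapings for RNA sequencing, which can reveal altered targets despite normal anatomy.

Three agreeing lines make a large effect on these traits under these conditions unlikely, though check the confidence intervals before excluding a 10% change. After the tilting test, harvest basal stems, keep each line in culture and release the space. If the paralogs are numerous, overexpression or a dominant repressor is a reasonable fallback.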